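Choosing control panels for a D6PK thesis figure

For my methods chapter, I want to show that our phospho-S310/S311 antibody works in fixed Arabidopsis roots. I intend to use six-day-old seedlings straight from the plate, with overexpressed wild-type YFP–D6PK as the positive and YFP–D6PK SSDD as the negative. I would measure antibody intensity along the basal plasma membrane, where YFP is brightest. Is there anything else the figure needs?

Your positive control is untreated wild type at the plasma membrane, which is exactly where this antibody leaves it unstained. Your intended negative, SSDD, does stain there, so the figure would look backwards even with a good reagent. The antibody accepts aspartate as well as phosphate at these sites. The mimic's permanent epitope probably explains its membrane signal, although that has not been proved.

Make your positive panel wild-type YFP–D6PK after 30 minutes in 10 µM brefeldin A, and put a mock panel beside it. Measure colocalization with YFP, including the cell interior. You should see distinct internal staining and a correlation that climbs from moderate to strong. For the negative, use d6pk d6pkl1 d6pkl2 roots given the same drug treatment.

Add a blot of wild-type, λ-phosphatase-treated, SSAA and SSDD proteins, and caption the SSDD image as a detection control.

If phosphatase strongly weakens the band, the internal staining follows YFP, and the knockout gains no signal, present the antibody as validated, with the blank wild-type membranes included in the figure.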